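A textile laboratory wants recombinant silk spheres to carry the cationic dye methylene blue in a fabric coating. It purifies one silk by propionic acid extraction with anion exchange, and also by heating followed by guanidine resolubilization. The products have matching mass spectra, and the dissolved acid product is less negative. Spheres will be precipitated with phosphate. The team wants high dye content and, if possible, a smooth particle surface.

**1. Do these measurements identify the better carrier?**

They do not, because charge order can flip during assembly. Acid silk spared guanidine can form spheres roughly twice as negative, possibly because existing beta-sheet changes packing. Doxorubicin loading can rise by over half, but that evidence is preliminary and may not transfer to this dye or silk.

**2. How should the team decide?**

It should mix each stock, at equal concentration, with ten volumes of 2 M potassium phosphate at pH 8, then measure sphere zeta potential in 10 mM NaCl. Next it should soak 1 mg of spheres overnight in 1 ml of 25 µg/ml dye and calculate (starting concentration − supernatant concentration) × volume / sphere mass. A gain that disappears with a neutral dye implicates charge.

**3. What if the acid spheres look too rough by electron microscopy?**

The team can precipitate the stock with 20% ammonium sulfate, redissolve it in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris, pH 7.5. New spheres should be smaller and smooth, but their charge and dye content need fresh measurements.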